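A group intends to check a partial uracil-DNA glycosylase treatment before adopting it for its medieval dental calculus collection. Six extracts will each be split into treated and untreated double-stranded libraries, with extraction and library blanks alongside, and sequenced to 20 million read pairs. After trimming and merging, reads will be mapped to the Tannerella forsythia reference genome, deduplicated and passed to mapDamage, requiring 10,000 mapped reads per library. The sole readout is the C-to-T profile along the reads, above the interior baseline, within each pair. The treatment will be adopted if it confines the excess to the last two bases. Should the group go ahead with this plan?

Partial uracil-DNA glycosylase treatment was developed for double-stranded libraries from ancient bone and teeth, mostly with human DNA in view. It works because interior uracils are excised efficiently while those at the very ends tend to survive. That behaviour depends on the enzyme and the fragment ends, so it should carry over to bacterial DNA purified from calculus. Any inhibition by the extracts would appear as incomplete removal, which is what the comparison tests.

One feature of the original material does differ. In mammals, methylated CpG cytosines deaminate to thymine, which the enzyme cannot remove, leaving some damage after treatment. Tannerella forsythia is not expected to have that pervasive CpG methylation, so its profile should be at least as easy to interpret. The plan also makes no use of residual CpG damage as a readout.

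A bacterial reference introduces another risk, because ancient strains and related oral species differ from it and contribute genuine C-to-T mismatches. Those differences should be spread roughly evenly along reads and shared by both halves of an extract. Measuring the excess above the interior baseline within each pair therefore largely removes them. Medieval DNA might be only modestly damaged, but each untreated library shows how far its damage originally extended, so a weak starting signal would be evident.

Depth appears adequate. Ten thousand reads are only 0.05% of 20 million pairs, a realistic yield for an organism commonly abundant in calculus, even allowing for duplicates. They supply roughly two thousand cytosines per position, giving a standard error near 0.2 percentage points at a 1% mismatch rate. That is enough to distinguish a tail of several percent from baseline, particularly across six pairs. Trimming and merging recover the true fragment ends, deduplication prevents repeated counting, and the blanks cover laboratory contamination.

The profile directly measures the property on which adoption depends, and the group should go ahead with the plan as written.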